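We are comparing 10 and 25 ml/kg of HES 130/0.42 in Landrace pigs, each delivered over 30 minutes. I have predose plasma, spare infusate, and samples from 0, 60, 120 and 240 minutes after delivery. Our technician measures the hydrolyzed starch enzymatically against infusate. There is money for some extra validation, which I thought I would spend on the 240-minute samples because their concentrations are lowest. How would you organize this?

Your zero-minute samples need checking just as much. By then, most of the increase in the starch's hydroxyethyl substitution has occurred, leaving less of the plain glucose your enzyme recognizes. A total-glucose assay will probably run about 15–30% higher at zero and stay in that region through 240 minutes.

Spend the money on o-toluidine measurements at every time, and make those your reported concentrations. Prepare samples and infusate standards alike by digesting in hot alkali, precipitating with ethanol, hydrolyzing in acid and neutralizing. Run both assays on each preparation.

Validate their agreement with infusate added to ice-cold predose plasma and processed straight away. Do not normalize either assay to the other at zero minutes.

Next, divide unsubstituted by total glucose. Infusate should give about 0.58, and one minus this fraction is the degree of substitution. For each dose, test infusate against zero minutes, then zero against later times. The supporting evidence is narrow, and your doses may drift differently, so avoid a shared correction factor.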